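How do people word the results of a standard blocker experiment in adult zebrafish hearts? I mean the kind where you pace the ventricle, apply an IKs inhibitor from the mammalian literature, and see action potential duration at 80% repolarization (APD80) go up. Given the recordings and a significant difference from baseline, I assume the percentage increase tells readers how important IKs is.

That wording could credit IKs with a delay caused by something else. JNJ303 is nearly inactive on zebrafish Kv7.1/KCNE1, yet it can prolong APD80 at least as much as chromanol 293B, which does block it.

Two checks matter most. First, ask when the delay arises. For each heart, APD80 − APD25 should increase beyond the drift in time-matched controls, and APD25/APD80 should decrease. Second, ask whether the drug does more when the ventricle cannot rely on IKr. Establish a steady baseline after 30 minutes in 10 µM E4031, then apply both drugs together. Prolongation through IKs should become larger. JNJ303 detectably passes neither check.

Then verify inhibition by oocyte voltage clamp, using zebrafish Kv7.1 alone and with zebrafish KCNE1. Name IKs when all the evidence agrees, and suggest another target if only early repolarization is delayed. Support for these patterns is limited and subtle late changes can escape detection, so inspect your confidence intervals. With APD80 alone, write, "The drug prolonged APD80, but this effect cannot be assigned to IKs."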